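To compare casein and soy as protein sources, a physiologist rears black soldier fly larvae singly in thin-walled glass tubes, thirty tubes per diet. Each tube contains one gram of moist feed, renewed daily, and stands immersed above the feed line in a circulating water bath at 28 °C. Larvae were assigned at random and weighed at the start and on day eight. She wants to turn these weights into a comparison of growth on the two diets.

A hasty verdict that these weights are uninterpretable without daily core temperatures would discard a sound comparison. That objection belongs to bulk, moist, unsterilised feed, where microbes and crowded larvae release heat faster than it escapes. Such diets can drift over 20 °C apart and converge before harvest, leaving heat and nutrition entangled.

To see whether that can happen here, consider how the temperature arises. At balance, the feed's excess over its surroundings equals its rate of heat production divided by its thermal conductance to those surroundings. One gram of feed and one larva produce very little heat, and thin glass in moving water removes it readily. The excess is negligible, so both diets follow the bath. The ordinary growth calculation applies.

1. Suppose that a larva gains mass in proportion to its current weight W. Then dW/dt = gW, where g is its relative growth rate.
2. Integrate between weighings to obtain ln(final weight / initial weight) = g × days elapsed. If the rate changes with age, g represents its average over the interval.
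3. Rearrange and express it in percent per day: growth = 100 × ln(final weight / initial weight) / 8.
4. Calculate this for each surviving larva. Each had its own tube and was assigned independently, so each is one replicate. Report deaths by diet as well, since the rates describe survivors only.
5. Subtract one diet's mean rate from the other's. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of larvae.
6. Check the distributions for strong skew or outliers, then give Welch's 95% confidence interval for the difference.

She can report the result as the effect of diet on growth at 28 °C, with no extra cooling experiment.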